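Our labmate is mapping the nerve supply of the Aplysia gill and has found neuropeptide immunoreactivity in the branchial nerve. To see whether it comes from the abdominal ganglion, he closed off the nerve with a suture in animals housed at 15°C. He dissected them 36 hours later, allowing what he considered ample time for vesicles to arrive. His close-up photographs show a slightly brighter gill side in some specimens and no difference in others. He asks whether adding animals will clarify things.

Extend survival to three days before adding replicates, and score the disappearance of staining along each segment. Vesicle speed is a poor guide to the schedule, because visible accumulation may not occur. Fading probably depends on the breakdown of axons separated from their cell bodies, and 36 hours may well be too soon for that.

Make the tie tight enough to effectively sever the nerve, fix at 72 hours, and include a later group if possible. The three-day figure comes from limited work on the esophageal nerve, so it is only a starting point here.

Replace the close-ups with full-length images, and stain untied branchial nerves from sham-operated animals alongside. Without that reference, a "brighter" gill side could simply be normal tissue next to a fading ganglion side.

Loss toward the ganglion indicates mainly peripheral neurons, whereas loss toward the gill indicates central ones. Unchanged staining is inconclusive. Verify the assignment by combining peptide staining with biocytin backfills toward the proposed source in several preparations.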